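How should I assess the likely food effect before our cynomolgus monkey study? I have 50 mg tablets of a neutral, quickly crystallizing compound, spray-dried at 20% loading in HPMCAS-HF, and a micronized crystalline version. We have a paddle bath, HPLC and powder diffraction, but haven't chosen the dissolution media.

Be careful wherever one test condition must represent products that work in different ways. It may suit one unusually well, and so distort the comparison. Cell biologists meet this when support cells that sustain donor lung cells make stem-cell-derived ones lose their identity, so a shared culture understates their likeness.

Your shared condition would be the usual pH 5.8 of FeSSIF-V2, which may overrate the dispersion. Fed cynomolgus intestines are reportedly at pH 5–6, and HPMCAS-HF release can drop sharply at 5.0–5.5. The drug probably crystallizes while trapped in wet polymer, so higher pH downstream may not rescue it.

Make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, with FaSSIF as the fasted comparator. Run both products in triplicate for five hours at 75 rpm, loading at least twice each medium's crystalline solubility. Then put the leftover solids in your diffractometer. If the dispersion has crystallized and fails to supersaturate at 5.0–5.5, while the control is indifferent to pH, report that food may lower exposure and greatly delay its peak.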